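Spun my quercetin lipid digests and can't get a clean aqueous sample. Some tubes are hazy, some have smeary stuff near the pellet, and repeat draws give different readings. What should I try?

Most likely digestion is continuing in the tubes, and your pipette is picking up poorly separated lipid. Inhibit each sample immediately with 5 µL per mL of 1 M 4-bromophenylboronic acid in methanol, then spin at about 20,000 g for 30 minutes at 37 °C with gentle braking. Avoid ice, which can solidify lipids and precipitate quercetin.

The smear is probably calcium soaps and pancreatin debris, which can carry quercetin. Clarify the pancreatin before use, and keep calcium consistent. Pass a fine needle through any top layer, take one draw from mid-depth well clear of the smear, and wipe the needle before dispensing.

Respin that draw as a check. If the reading falls, suspect carryover or continuing precipitation. If it holds, slight haze is probably just vesicles. Persistent scatter, especially with long-chain oils, calls for ultracentrifugation at 100,000 g or more for 30 to 60 minutes. A 0.45 µm filter is a fallback once you have checked recovery.

Readings that fall steadily with time can also mean oxidation, as quercetin is unstable around neutral pH and above. Dilute straight away in methanol with 0.1% formic acid, protect from light, and respin. Use HPLC near 370 nm if you can, since haze inflates direct absorbance, and check that all layers add up to an unspun sample.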